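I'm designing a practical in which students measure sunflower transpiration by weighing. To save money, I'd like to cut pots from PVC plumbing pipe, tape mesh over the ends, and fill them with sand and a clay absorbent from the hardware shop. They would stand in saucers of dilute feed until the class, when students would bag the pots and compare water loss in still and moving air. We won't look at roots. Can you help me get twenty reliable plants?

Put polyethylene tubing on your shopping list. It looks like something needed only for sliding roots out, but soybean in sand and calcined clay, watered by wicking, grows stunted and shallow-rooted in bare PVC and stays healthy when the pipe is lined. Possibly the pipe releases something harmful, or possibly the sleeve changes aeration at the edge of the mix. I can't promise that sunflowers react the same way, but small, struggling plants would give your students little water loss to measure.

Cut the pipe first. A width of 10 cm and a height of 50 cm is a reasonable start, provided your balances can take the wet weight. Slide a sleeve into each empty pot, and leave its lower end open above the mesh so that feed can wick in.

Next, mix 60% granitic sand with 40% Safe-T-Sorb by volume, which is a workable recipe for soybean. Don't accept another absorbent just because it draws water well. Turface does that, yet soybeans in this arrangement get brown, dead leaf spots and often die before maturity. Grow some sunflowers to maturity in any substitute before a class depends on it.

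If you hope to skip sleeves in later years, raise about five lined and five bare pots using the same pipe, mix and variety. Place them at random, feed them identically and keep them amply watered. Compare shoot mass, rooting depth and leaf health at maturity, and keep the sleeves unless both sets clearly do equally well and look healthy.

On the day, have students drain the pots, bag them up to the stem, and weigh them before and after each exposure. Mass lost, divided by time and leaf area, gives the transpiration rate.

For this year's class, sow all twenty plants in lined pots.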